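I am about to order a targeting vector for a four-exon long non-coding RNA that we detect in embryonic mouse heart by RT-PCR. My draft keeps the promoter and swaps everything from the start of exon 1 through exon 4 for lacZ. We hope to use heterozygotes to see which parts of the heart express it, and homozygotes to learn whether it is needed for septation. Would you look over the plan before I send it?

Your two aims may need different alleles. The full deletion gives the surer null, but it could produce a heart defect and still fail to stain. Hotair behaves this way, with a phenotype but no reporting when replaced almost entirely, and faithful reporting when replaced from exon 2. Direct evidence is limited to that gene, so this is a precaution, and your draft may well work.

I would build both versions. Keep your design for loss of function. For mapping, preserve exon 1 and the first intron and replace from exon 2 onward. Give lacZ its own start codon and Kozak consensus in each. Compare the homozygous phenotypes, because the leftover RNA might retain activity. Also favor exon 2 if a neighboring gene may share the promoter.

Before planning figures, stain roughly five heterozygotes per line near embryonic day 12.5, for up to 24 hours, beside wild-type littermates and a reliable lacZ strain. Allow for a blank result. Trust either reporter only once it agrees with in situ hybridization in wild-type hearts of that age.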